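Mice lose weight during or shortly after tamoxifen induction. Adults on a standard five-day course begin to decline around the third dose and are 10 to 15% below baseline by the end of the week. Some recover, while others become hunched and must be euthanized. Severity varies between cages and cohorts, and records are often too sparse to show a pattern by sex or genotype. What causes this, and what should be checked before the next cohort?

The likeliest cause is tamoxifen itself suppressing appetite and upsetting the stomach, with dehydration turning a common transient dip into a serious decline. Hunching that requires euthanasia means the protocol needs changing. Check these in order.

1. Check the dose against body weight. A fixed 2 mg is 67 mg/kg for a 30 g mouse but 100 mg/kg for a 20 g one. Verify the stock concentration, dose at about 75 mg/kg, and provide wet mash and gel from before the first dose.
2. Look for dosing injury or contaminated oil, especially if cases follow an operator or batch. Necropsy promptly for peritonitis or punctured gut after IP injection, or oesophageal injury and oil in the lungs after gavage. Use fresh oil and sterile daily aliquots, and have technique observed.
3. Compare genotypes. Illness confined to Cre-positive floxed mice suggests the deletion, while illness in Cre-only mice with healthy Cre-negatives suggests Cre toxicity. Fewer or lower doses may help either, but an essential gene may need a tissue-specific driver. If the allele leaves p53 easily triggered, the local stress of IP tamoxifen in oil may injure the gut in mutants alone, so try the same doses subcutaneously and confirm comparable recombination before calling the gene essential.
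4. Inspect badly affected cages for failed water supplies, fighting and cold, all of which hit harder when mice aren't eating.

The quickest way to separate these is to genotype stored biopsies from past casualties, then run a pilot with three or four mice each in oil-only, treated Cre-negative, treated Cre-only and treated experimental groups, balanced for sex. House the oil-only mice separately. Illness in that group points to the vehicle or technique, whereas loss across all tamoxifen groups points to the drug. Record daily weight, sex, genotype, cage, dose, batch and operator until recovery.

Agree limits with the vet beforehand, such as extra support and a dosing pause at 10 to 15% loss, and euthanasia at 20% or for persistent hunching. If losses continue, try 40 to 50 mg/kg or alternate-day dosing, and confirm recombination. Tamoxifen chow avoids injections but often causes weight loss through food aversion.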